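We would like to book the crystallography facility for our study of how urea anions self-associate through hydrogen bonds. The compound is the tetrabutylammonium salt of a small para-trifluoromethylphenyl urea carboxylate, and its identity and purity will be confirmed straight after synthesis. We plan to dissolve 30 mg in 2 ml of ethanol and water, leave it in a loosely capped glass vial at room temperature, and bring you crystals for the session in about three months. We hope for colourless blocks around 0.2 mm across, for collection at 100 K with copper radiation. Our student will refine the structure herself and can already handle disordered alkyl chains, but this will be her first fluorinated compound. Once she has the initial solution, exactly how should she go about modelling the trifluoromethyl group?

An aryl trifluoromethyl group is often rotationally disordered, even at 100 K, so the usual treatment is two restrained orientations. That presumes the group is still present, however, and the identity check will precede three months in a wet solvent.

Most aryl trifluoromethyl groups are very inert, but this one is para to a urea nitrogen. Deprotonation there could expel fluoride through a quinonoid intermediate, leading eventually to a carboxyl group. Carboxylate is a weak base in aqueous ethanol, which argues against this. Yet evaporation from a loosely capped vial removes the solvent that restrains its basicity, and tetrabutylammonium offers little stabilisation. Slow hydrolysis is therefore a small but real risk, and a minor product could crystallise preferentially. Urea cleavage would be obvious in the solution, whereas a carboxyl group could be mistaken for badly disordered fluorines.

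Absorption should be routine for a light-atom crystal of this size, and cation disorder is within the student's experience.

She should therefore begin with one precaution, which is to refine without the fluorines and inspect the difference map. Three peaks or a ring of density about 1.33 Å from a tetrahedral carbon support trifluoromethyl. Two peaks around 1.25 Å from a planar carbon, especially with hydrogen-bond contacts, suggest carboxyl and call for fluorine NMR of the vial contents before further modelling.

If the group is intact, she should assign three fluorines and refine them anisotropically, stopping there if the ellipsoids and residual density are reasonable. If peaks remain between them, she should place two sets in SHELXL as PART 1 and PART 2, with occupancies 21 and -21 and the second free variable starting near 0.6. Separate SADI restraints should cover the C–F, F···F and ring carbon···F distances across both parts. She should refine isotropically first, then anisotropically with RIGU and SIMU, keeping the second orientation only if its occupancy is meaningful and the map improves.

An intact group is much the likeliest outcome, with one or two orientations sufficing.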